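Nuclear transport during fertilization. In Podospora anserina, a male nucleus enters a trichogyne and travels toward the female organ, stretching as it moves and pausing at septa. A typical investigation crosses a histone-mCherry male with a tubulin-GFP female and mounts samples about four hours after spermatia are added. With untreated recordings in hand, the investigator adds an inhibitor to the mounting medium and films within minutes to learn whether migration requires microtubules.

The dose largely decides the outcome. The budding yeast dose of nocodazole, about 50 µM, leaves bundles that might still carry nuclei. Some withstand 175 µM, and immediate, nearly complete depolymerization requires about 350 µM. The reason is unknown.

Prepare a 10 mg/mL (33 mM) stock in DMSO. Using 10.5 µL per mL of final medium gives 350 µM and about 1.1% DMSO, which controls must match. Dilute just before use and inspect for crystals. Next, mount the tubulin strain in a roughly twofold series from 30 to 350 µM, and select the lowest dose that clears bundles within the intended delay. Judge this in trichogynes, whose bundles are thicker than those of vegetative hyphae.

Film both channels, then score the fraction of nuclei migrating, leading-edge speed and maximum length over whole recordings, so that pauses are not mistaken for arrest. Test recovery after washout, because toxicity can also stop movement. The evidence for these doses is limited and results elsewhere are mixed, so confirm bundle loss in each strain.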